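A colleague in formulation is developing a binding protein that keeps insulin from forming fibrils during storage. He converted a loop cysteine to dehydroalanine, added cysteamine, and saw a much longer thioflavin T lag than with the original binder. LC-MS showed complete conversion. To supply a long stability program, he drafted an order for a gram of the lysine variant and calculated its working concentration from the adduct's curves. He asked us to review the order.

Encoding the nearest natural residue is the usual economy, but it assumes that the chemistry changed only the side chain. Passing through dehydroalanine also turns an L residue into a D/L mixture and may shift the loop. Either could underlie the gain, although neither is an established cause. He should expect to lose the improvement with lysine and cannot count on parent-level protection. Evidence on how often this happens is sparse, so we recommend holding the order and doing the following.

1. Make a little lysine variant and run it in one dilution series with the parent, the adduct and lysine variant given the full chemical treatment. This comparison matters most, and its last sample shows whether treatment alone is responsible.
2. Put the adduct at adjacent positions to look for a general charge effect. Also treat the parent and confirm that its mass is unchanged, to exclude reaction at any native disulfides.
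3. Fit unseeded curves for k₊kₙ and k₊k₂, where k₊ describes elongation, kₙ primary nucleation and k₂ secondary nucleation. Measure elongation separately with about 30% seeds. Release the order only if lysine matches both dose response and mechanism.
4. Meanwhile, budget for chemical production. At small scale, incubate reduced, desalted cysteine precursor at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Then add 500–1,000 equivalents of cysteamine, allowing about an hour for an accessible site. Set the actual times by LC-MS, and repeat the fibril assay on larger batches, since epimers weigh the same.
5. Seek further gains among close relatives, such as dimethylated cysteamine, checking melting temperature as well as inhibition.

If he wants to explore the cause, alkylating the precursor with 2-bromoethylamine would give the same side chain in the L form only. That control is logical but untested for this purpose.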